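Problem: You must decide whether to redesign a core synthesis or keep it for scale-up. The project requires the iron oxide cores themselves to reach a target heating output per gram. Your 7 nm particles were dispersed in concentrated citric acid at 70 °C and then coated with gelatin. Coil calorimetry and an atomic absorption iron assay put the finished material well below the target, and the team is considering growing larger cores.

Cause: Low figures like this can arise when warm citric acid converts part of the oxide into iron complexes and tiny paramagnetic fragments. The assay counts them, although they give almost no heat. Often about half the iron is affected, and with gelatin it can be most of it, so adequate cores may appear to fail.

Action: Recalculate before changing the synthesis.

1. Freeze a measured volume of the finished fluid and record its moment up to about 5 T. Remove the water and holder background, then extrapolate the straight high-field portion to zero field for m₀.
2. Find the magnetic oxide concentration, c = m₀/(σ × aliquot volume). Use σ ≈ 50 A·m²/kg if microscopy confirms 7–8 nm cores after treatment.
3. Divide the corrected heating power by c × heated volume, expressed in grams.
4. Cross-check with the magnetic fraction, F = 0.70c/(total iron concentration).

Decision: Compare with the target at matching field amplitude and frequency, allowing for uncertainty in σ. If the cores now pass and F is low, keep the synthesis and work on the coating step. If they still fail, redesign is reasonable.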